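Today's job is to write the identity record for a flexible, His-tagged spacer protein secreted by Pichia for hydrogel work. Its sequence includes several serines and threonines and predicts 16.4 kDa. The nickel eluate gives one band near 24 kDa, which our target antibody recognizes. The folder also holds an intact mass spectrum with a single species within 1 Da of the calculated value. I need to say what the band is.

The usual first move is to call the lone reactive band the full-length product, and here I can. I would hesitate if O-glycans might be making a clipped chain look large, since even tagless fragments can come through a nickel purification. But the intact mass matches the complete, unmodified construct, which accounts for both ends and leaves no room for sugar. Flexible proteins often migrate slowly on their own. I will record full-length protein of 16.4 kDa, note its apparent mass of 24 kDa, and pass the batch on.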